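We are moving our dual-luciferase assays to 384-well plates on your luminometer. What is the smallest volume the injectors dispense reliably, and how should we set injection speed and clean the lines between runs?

I'd plan on 10 µl or more per injection until you've tested lower. I'm an AI assistant and don't know which luminometer you have, so check its manual for the rated minimum and for 384-well injection support. Minimums commonly fall between about 5 and 25 µl.

A reasonable starting point in standard wells is 5 to 10 µl of lysate, 20 µl of firefly reagent and 20 µl of stop reagent. Use a medium speed, around 200 µl per second if adjustable, with a 2 second delay and a 1 second read. Slow down if you see splashing or foam, and speed up or add a brief shake if quenching is incomplete.

To find your own limit, dispense a dye such as tartrazine at 5, 10, 15 and 20 µl into 24 wells each, top up to equal volumes, and read absorbance against pipetted standards. Take the smallest volume with both error and CV under about 5%. Then confirm with firefly-only lysate that little signal survives into the Renilla read.

Unless the manual specifies otherwise, clean the lines after each session like this:

1. Recover unused reagent by reverse pumping, if available.
2. Flush each line with at least three priming volumes of deionised water.
3. Fill with 70% ethanol and soak for 30 minutes, which matters most for the stop line because the quencher adsorbs to plastic.
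4. Rinse thoroughly with water, since residual ethanol can affect the signal.
5. Empty the lines for storage and gently wipe the tips.

Between consecutive plates with the same reagents, just check for bubbles and reprime if needed. Dedicate one injector to each reagent permanently, because traces of stop reagent suppress firefly activity.

Use opaque white plates and room temperature reagents, allowing an extra 1 to 2 ml for priming. On your first plate, surround your brightest sample with blanks to measure crosstalk, which is often worse in 384 wells.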